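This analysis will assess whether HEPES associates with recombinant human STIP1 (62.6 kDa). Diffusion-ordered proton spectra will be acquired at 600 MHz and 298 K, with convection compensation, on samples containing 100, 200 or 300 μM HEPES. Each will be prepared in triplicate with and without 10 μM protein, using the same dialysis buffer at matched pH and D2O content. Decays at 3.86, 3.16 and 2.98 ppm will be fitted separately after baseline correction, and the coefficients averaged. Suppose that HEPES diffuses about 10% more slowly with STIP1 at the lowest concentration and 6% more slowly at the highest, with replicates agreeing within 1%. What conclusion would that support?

A small molecule exchanging rapidly between free and protein-bound states shows a diffusion coefficient that is the population-weighted average of the two. STIP1 should diffuse roughly ten times more slowly than HEPES, so the fractional slowing approximates the fraction bound. As HEPES is raised and sites fill, that fraction should fall.

Protein also raises viscosity, which slows every solute, but 10 μM STIP1 is only 0.63 mg/mL. With an intrinsic viscosity of roughly 4–10 mL/g, allowing for an elongated shape, the expected increase is about 0.3–0.6%. Producing a 10% slowing this way would take some twenty times more protein. Viscosity would also slow HEPES by the same proportion at all three concentrations, since the protein concentration is fixed. It therefore explains neither the size of the effect nor its trend, and no correction is needed.

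Slowing of 10% at 100 μM and 6% at 300 μM, well beyond the 1% replicate spread, will be read as evidence that HEPES associates reversibly with STIP1 under these conditions. The corresponding bound fractions are roughly 11% and 7%, or about 11 and 20 μM HEPES. That is about one molecule per protein at the lowest concentration and two at the highest, consistent with weak, partly saturating association at more than one site. The result will be reported as association with this approximate occupancy, since three concentrations will not define a precise affinity or number of sites.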